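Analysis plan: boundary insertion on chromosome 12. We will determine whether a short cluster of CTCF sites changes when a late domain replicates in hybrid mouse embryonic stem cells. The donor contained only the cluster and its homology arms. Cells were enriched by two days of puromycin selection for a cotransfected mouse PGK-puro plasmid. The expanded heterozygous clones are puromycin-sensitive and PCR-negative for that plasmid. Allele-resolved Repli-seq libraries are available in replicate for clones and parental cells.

A hasty result can credit an insert with an advance caused by a neighboring mouse PGK marker, which is why retained markers should use human PGK and a short transcript. Our selection plasmid has been lost, however, so that concern does not apply, and the standard analysis will proceed on the existing clones. We will compute log2(early/late) per allele in 50-kb bins, take the edited-minus-unedited difference, and subtract the corresponding parental difference. Shifts that exceed variation among replicates will be attributed to the inserted cluster.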